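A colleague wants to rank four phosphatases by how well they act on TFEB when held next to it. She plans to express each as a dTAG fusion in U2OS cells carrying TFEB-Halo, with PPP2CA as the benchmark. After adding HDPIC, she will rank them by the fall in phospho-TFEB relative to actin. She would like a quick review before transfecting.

The Halo fusion paired with a chloroalkane bridge stands out. In U2OS cells with dTAG-PPP2CA, more HDPIC or PhosTAC7 means less TFEB-Halo, without the mobility change of dephosphorylation. HDPIC does this even with inactive enzyme, so her ranking could reflect protein loss.

As with any substrate, she should score phospho-signal over total target, counting only reductions that require compound and catalytic activity. Each enzyme needs vehicle and an inactive counterpart, H118Q for PPP2CA. She should rebuild the panel as bromoTAG phosphatases with TFEB-dTAG and recruit them with BDPIC.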